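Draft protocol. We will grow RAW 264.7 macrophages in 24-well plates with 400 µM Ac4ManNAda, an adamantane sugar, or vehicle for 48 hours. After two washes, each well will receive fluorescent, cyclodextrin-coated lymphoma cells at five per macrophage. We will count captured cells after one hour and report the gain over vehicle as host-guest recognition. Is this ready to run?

Comments. One group of living cells spends two days with a label before doing the job you measure. Anything added to make a process observable can also change it, even in cells that look healthy. A proteasome inhibitor used to preserve a protein for a binding assay, for instance, can weaken one of the interactions being sought.

Here the addition is the sugar and the process is capture. If labeling makes macrophages more adhesive, you will credit that gain to cyclodextrin binding and overstate recognition.

Adamantane is in fact not an inert tag in this line. With no cyclodextrin present, your treatment raises CD11b and brings CD86 and F-actin to roughly the levels induced by lipopolysaccharide (LPS), without inducing nitric oxide. The cage is probably responsible, since soluble adamantanes partly reproduce the effect and the plain sugar ManNAc does not. Please add these steps.

1. Without cyclodextrin, measure those three markers after vehicle, full reagent, amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (five times the labeling dose), and dose-matched Ac4ManNAc.
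2. Estimate recognition within one labeled batch, as capture of coated minus uncoated targets. Preblocking coated targets with amantadine should remove much of the difference.
3. Estimate activation as labeled minus unlabeled capture of uncoated targets.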